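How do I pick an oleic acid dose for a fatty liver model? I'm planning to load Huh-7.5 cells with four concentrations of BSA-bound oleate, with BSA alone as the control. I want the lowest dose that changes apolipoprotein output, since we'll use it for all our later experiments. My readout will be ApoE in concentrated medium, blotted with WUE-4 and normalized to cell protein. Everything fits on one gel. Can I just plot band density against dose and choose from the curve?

Best answer: Treat the harvested media with neuraminidase first, or your curve may mix two different responses.

Huh-7.5 cells secrete ApoE bearing sialic acid, and that sugar lowers the WUE-4 signal even on a denaturing gel. Take it off and the signal rises with no extra protein present. Sialylation can change with treatment, so if oleate increases it, you could see a false drop in output or miss a real rise, and pick the wrong dose. Sharing a gel with the BSA control only cancels a bias that is equal in every lane, and normalizing to cell protein doesn't address it.

Split each concentrate in two, including the BSA control. Give one half neuraminidase and the other buffer alone, and hold both at 37°C for an hour before SDS-PAGE. Use a second gel if needed, keeping the digested series together. Look for the slow bands merging into a faster band in the enzyme lanes.

Whether oleate alters sialylation enough to move your answer is uncertain, but you can't assume the doses are matched. Choose your working concentration from the digested curve.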